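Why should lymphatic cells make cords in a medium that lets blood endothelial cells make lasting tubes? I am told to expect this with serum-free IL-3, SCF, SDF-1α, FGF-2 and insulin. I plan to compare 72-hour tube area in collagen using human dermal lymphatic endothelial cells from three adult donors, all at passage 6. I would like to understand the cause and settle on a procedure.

Give every donor's cells forskolin, IBMX, SB239063 and tubacin along with the five factors, beginning at the first feed. In place of cords that appear to break down, you will get branching, open-lumened networks in two to three days.

The cause is less certain than the remedy. The cells may have excess contractility and regression signaling, which the drugs oppose. Alternatively, the drugs may directly encourage lumen formation or survival, standing in for a missing signal such as VEGF-C. Their success does not distinguish these possibilities. Nor can the contrast with blood endothelium be assigned wholly to lymphatic identity, since tissue source, passage and assay details could contribute.

The procedure is the same under either explanation, and your cells, matrix and timing are all within its established range.

First, get the feed ready. It consists of Medium 199, insulin-containing Reduced Serum Supplement II, 40 ng/mL each of SCF, IL-3 and SDF-1α, and 50 ng/mL FGF-2. Bring IBMX to 100 µM, and bring forskolin, SB239063 and tubacin each to 10 µM. Make one batch for all three donors so that their feeds match.

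Second, embed each donor's cells at 2 million/mL in collagen I at 2.5 mg/mL. Polymerize for half an hour and apply the feed without delay.

Third, after 48 hours, replace it with fresh medium of the same composition, drugs included.

Fourth, fix at 72 hours and divide each donor's gels into two sets. Use CD31 staining and confocal cross-sections on one set to verify open lumens. Use toluidine blue on the other to measure tube area, sampling the same predetermined positions in every well.

Your donor comparison does not have to wait for a mechanism. Run it with all four drugs, and describe them in your report as supporting tube formation without claiming to know how.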